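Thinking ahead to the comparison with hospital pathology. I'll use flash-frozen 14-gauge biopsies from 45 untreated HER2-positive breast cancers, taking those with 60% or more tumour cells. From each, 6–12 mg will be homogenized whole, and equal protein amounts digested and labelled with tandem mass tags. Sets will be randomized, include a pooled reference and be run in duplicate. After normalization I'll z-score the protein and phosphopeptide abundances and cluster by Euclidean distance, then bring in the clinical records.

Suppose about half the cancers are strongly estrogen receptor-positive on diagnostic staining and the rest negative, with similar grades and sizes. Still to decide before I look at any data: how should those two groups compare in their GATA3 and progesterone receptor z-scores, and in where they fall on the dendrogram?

GATA3 is part of the luminal programme that accompanies estrogen receptor expression, and progesterone receptor is a direct estrogen receptor target. Both should follow the diagnostic staining, although progesterone receptor is often low in HER2-positive cancers even when estrogen receptor is strong.

Could the samples sort by tumour content instead? With a 60% floor, dilution changes a tumour-specific protein by at most roughly 1.7-fold, whereas these markers commonly differ severalfold. There is also no reason to expect cellularity to divide along receptor status. Stroma may rearrange some neighbours, but it should not erase the contrast.

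The dendrogram weights thousands of features equally, many unrelated to estrogen signalling, so it will separate the groups less cleanly than selected markers do.

My prediction is that the receptor-positive cancers will have mostly positive GATA3 z-scores and the negative cancers mostly negative ones. Progesterone receptor will differ in the same direction, with more overlap. The positive cancers should tend to gather in luminal-like branches, apart from most negative cancers, with some intermixing.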